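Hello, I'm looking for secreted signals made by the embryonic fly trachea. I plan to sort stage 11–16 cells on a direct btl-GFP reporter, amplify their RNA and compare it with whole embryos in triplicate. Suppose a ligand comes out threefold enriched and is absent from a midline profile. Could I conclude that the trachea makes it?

Your claim about the source would rest on a single tag. Tags often belong to more tissues than the one they are known for, which then inherits the properties of the rest. On electrodes removed from the brain, for instance, collagen gets scored as scar, although the brain's normal covering contains it too and can come away on the tips.

Your equivalent of collagen is GFP. Any green tissue could supply that ligand, and you could end up chasing a tracheal signal that doesn't exist.

The btl enhancer is too broad to define trachea in a sort. Its activity extends to amnioserosa, lateral ectoderm and endoderm, so excluding the midline leaves three other sources. Even trachealess rises only about twofold in such cells. Call the ligand "enriched in reporter-positive cells" and treat it as a candidate. Then do in situ hybridisation on whole embryos across stages 11–16, and name the trachea as a source only if you see the transcript in tracheal pits or tubes.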